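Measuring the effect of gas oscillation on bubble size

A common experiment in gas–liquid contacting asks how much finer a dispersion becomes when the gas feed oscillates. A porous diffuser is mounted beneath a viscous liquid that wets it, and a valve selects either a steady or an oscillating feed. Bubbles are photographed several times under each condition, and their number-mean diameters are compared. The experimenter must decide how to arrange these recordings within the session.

Although alternation normally cancels drift, here it biases the control. Oscillation leaves the diffuser producing steady bubbles some 25–45% smaller than before, probably because backflow wets and constricts its pores. The comparison then understates the benefit. The altered state lasts about half an hour, and possibly until drying.

All steady measurements must therefore precede the first oscillation, including any tuning. Begin with a clean, dry diffuser and record the stabilized steady diameter, S, over a span similar to that planned for oscillation. Then oscillate at the same mean outlet flow and record the stabilized diameter, O. The fractional reduction is 1 − O/S, and it is credible when S − O clearly exceeds the extrapolated baseline drift.

Any later steady readings form a separate condition and must never be averaged into S. Independent replication requires draining, cleaning and drying the apparatus and recovering the original baseline.

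These magnitudes rest on limited evidence, and a weaker effect is expected in water-like liquids. Before interleaving in any system, establish that oscillation leaves both the steady mean and the size distribution unchanged.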